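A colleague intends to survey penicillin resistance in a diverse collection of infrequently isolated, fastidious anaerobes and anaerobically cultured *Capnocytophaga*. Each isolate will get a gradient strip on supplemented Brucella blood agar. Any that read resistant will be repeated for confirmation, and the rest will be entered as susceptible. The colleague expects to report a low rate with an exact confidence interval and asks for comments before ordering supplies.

The confirmation step is aimed at the wrong group. Repeating resistant results can remove false alarms, but it cannot recover resistant isolates already filed as susceptible. That is the main concern here, because across these organisms strips miss about half of the penicillin resistance that agar dilution identifies. An exact interval describes sampling uncertainty and leaves this bias untouched.

The plan should send the strip-susceptible isolates to agar dilution, which is the accepted reference and is practical for a survey. The order should cover Brucella agar supplemented with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, and penicillin for doubling dilutions across the breakpoint. Spots of about 100,000 colony-forming units, including reference strains, are read after 48 anaerobic hours at 35 °C, or 96 if drug-free controls grow poorly. One breakpoint must serve both methods.

No multiplier can replace this work, as the shortfall differs among genera. I recommend proceeding with the retest added, describing unconfirmed figures as probable underestimates, and drawing the conclusion from the retested rate.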